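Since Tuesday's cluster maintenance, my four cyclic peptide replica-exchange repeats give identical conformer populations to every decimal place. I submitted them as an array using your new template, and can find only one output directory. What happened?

Most likely all four array tasks wrote to the same directory, and you have analysed one set of trajectories four times. Independent repeats would not agree to every decimal place. I can't see the template or logs here, but if the template I gave you left the task index out of the output path, that is my error, and I'm sorry. The maintenance may be coincidental.

Copy the directory and scheduler logs before resubmitting anything. Assuming Slurm, run sacct -j JOBID -X --format=JobID,State,Elapsed,ExitCode. If four tasks ran for the full time, check whether the output path includes SLURM_ARRAY_TASK_ID, or uses a misspelt or empty variable. If only one ran, check the array range. If three died quickly, their logs should show whether they refused to overwrite existing files or hit a module changed on Tuesday. If the logs show four distinct paths, look in scratch, since the copy-back step may have merged them and the originals could survive. Also check which files the analysis actually read.

For now, treat the result as one repeat at most. If several tasks wrote there simultaneously, the trajectories, restarts and exchange logs may be mixed, and I'd rerun all four. If only one wrote there, keep it once the frame counts and times check out, and rerun three.

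Give each task a directory named with both the array job ID and task ID. Add set -eu and create that directory with plain mkdir, so an unset variable or a collision stops the job. Use independent seeds (ig=-1 in Amber) and preferably different starting conformers. Then submit a five-minute test array and confirm that you get four directories, different seeds and diverging energies.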